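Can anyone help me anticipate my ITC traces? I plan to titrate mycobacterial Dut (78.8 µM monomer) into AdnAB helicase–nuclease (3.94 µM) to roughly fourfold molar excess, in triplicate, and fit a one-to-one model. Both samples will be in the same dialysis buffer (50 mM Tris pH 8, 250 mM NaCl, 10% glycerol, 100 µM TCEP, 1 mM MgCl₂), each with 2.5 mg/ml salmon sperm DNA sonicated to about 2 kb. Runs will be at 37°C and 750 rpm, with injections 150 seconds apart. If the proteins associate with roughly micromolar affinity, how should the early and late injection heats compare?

Let's put numbers on the binding first. With 3.94 µM AdnAB and a dissociation constant near 1 µM, we have a c value of about 4, which gives a shallow curve. Roughly three quarters of the first Dut injected will bind. At fourfold excess, AdnAB is about 90% occupied and only a few percent of each addition binds.

Could the injected DNA supply misleading heat? Its concentration is matched, so mixing heat largely cancels. We have roughly 2 µM fragments, or 4 µM ends, on both sides, so injections do not raise the concentration of ends that AdnAB has already equilibrated with. They also deliver about twenty Dut monomers per end, making any readjustment a minor contribution. Sustained digestion could generate heat, but AdnAB needs ATP to process duplex DNA, and we have none. Trimming of single-stranded tails should add at most a modest background.

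We should also remember that Dut is a trimer. If one trimer binds each AdnAB, we reach only about 1.3 equivalents, and the last heats could still be roughly a third of the first. That changes how far the curve falls and moves the fitted stoichiometry towards three in monomer units, but preserves the trend.

So we expect the early injections to give the largest heats, declining smoothly towards the dilution background without a sharp step or necessarily a flat final plateau. As a rough guide, a 2 µL injection with an enthalpy of 5 to 10 kcal/mol in magnitude gives about 1 µcal initially. Affinity alone doesn't tell us whether the peaks will be exothermic or endothermic.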